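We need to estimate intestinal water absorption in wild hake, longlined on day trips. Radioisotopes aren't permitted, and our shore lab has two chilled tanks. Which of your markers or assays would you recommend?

I'd use the magnesium and sulphate already in the gut fluid as natural markers, so there is no tracer or kit to buy. Both are poorly absorbed and become concentrated as water is removed. However, hauling from depth probably pushes seawater into the gut, diluting both at the front and mimicking an absorption gradient. Resting values therefore need recovered fish. Hake generally survive hauling badly, so sample on deck, but hold any lively ones in your tanks at bottom temperature for about ten days, the last four unfed, before sampling.

Keep soaks short and aim for 15 to 20 fish landed alive, excluding those with everted stomachs or food in the intestine. Kill and bleed each promptly, tie off the anterior, middle and posterior intestine and rectum, and drain each separately. Spin the blood and fluid and keep the supernatants cold in small O-ring tubes. Collect seawater from fishing depth too. Measure osmolality, then magnesium and sodium by ICP or atomic absorption and sulphate by ion chromatography.

The fraction of water absorbed is 1 minus the seawater concentration divided by the gut fluid concentration. For example, 53 mM magnesium in seawater and 160 mM in rectal fluid gives 67%. Treat this as a likely underestimate, because some magnesium is absorbed or precipitated with carbonate. Sulphate provides the cross-check for those losses.

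If you need a rate, there are three options:

- Gravimetric gut sacs are my choice if you can get very fresh tissue. Fill them with gut-like saline, suspend them in gassed Ringer at capture temperature, and blot and weigh every 30 minutes for two hours. Express the loss per square centimetre per hour.
- Multiplying a resting fraction by a published drinking rate for a marine teleost at a similar temperature is adequate for a rough whole-animal figure.
- Measuring drinking with phenol red or FITC-dextran in the tank water is worthwhile only if some fish recover well. Expose them for three to four hours, ending before the marker reaches the rectum.

Use the first trip to see how many fish survive or yield clean fluid. Gut and plasma osmolality should nearly match, so an anterior excess approaching 100 mOsm/kg, with high sodium and low magnesium, suggests seawater entry. Base your estimate on the rectal values, though even these may be diluted. If no fish recover, report them as post-capture values and rely on gut sacs for absorption.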